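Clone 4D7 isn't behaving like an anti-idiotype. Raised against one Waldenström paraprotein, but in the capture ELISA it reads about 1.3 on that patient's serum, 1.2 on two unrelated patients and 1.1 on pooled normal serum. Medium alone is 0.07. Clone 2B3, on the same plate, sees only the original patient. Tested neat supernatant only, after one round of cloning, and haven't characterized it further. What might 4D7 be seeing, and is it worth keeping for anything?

4D7 may see a shared determinant on human IgM, probably the mu constant region, and could be a useful reagent. However, it could also just be a mouse IgM caught by your coat. Polyclonal anti-human IgM can bind mouse mu chains even after adsorption on mouse Ig, giving much the same signal whichever serum you add. Medium alone won't reveal this, so first isotype 4D7 and run it on coated wells with serum omitted, alongside an irrelevant mouse IgM.

- If it needs serum and binds purified IgM of both light chain types but not IgG, it is probably anti-mu.
- If it binds IgM and IgG sharing the immunogen's light chain type, it is probably anti-kappa or anti-lambda. All three patients could easily be kappa.
- If it stays positive without serum, it is binding the coat or blocker, or being captured by the coat. If it is an IgM and the irrelevant IgM also reads positive, this sandwich can't tell you its specificity. Either way, retest on directly coated paraprotein, normal IgM and blocker alone.

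Neat supernatant may saturate the assay and hide a preference for the original paraprotein, so titrate from 1:10 to 1:10,000 against equal IgM concentrations, with 2B3 alongside. After one cloning round it could also be a mixture, so reclone and screen on both patient and normal IgM.

I'd freeze a few vials now. An anti-mu or anti-light chain antibody is handy for detection or purification, and anti-mu would make a good total IgM control beside 2B3, your anti-idiotype candidate. I'd discard 4D7 only if it shows no specific binding to human immunoglobulin.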